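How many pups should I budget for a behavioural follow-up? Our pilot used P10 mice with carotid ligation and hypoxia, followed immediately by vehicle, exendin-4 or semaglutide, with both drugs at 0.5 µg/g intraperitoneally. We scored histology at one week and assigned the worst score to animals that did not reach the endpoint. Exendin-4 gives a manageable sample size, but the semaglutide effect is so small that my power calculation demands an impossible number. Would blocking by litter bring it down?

A sample size calculated from this pilot could commit you to a huge study of a harmful regimen. Your small effect may be substantial protection minus substantial toxicity, and blocking cannot separate those. In injured pups, that semaglutide dose can cause rapid hypoglycaemia lasting a day or longer, along with deaths, even though exendin-4 is tolerated. Low glucose aggravates the lesion, and each death enters your average as maximal damage.

Get a usable effect estimate first.

1. Tabulate deaths per arm, and show survivors' scores alongside the full analysis. Survivors may also have been harmed, so this alone will not repair the estimate.
2. Most importantly, measure blood glucose in injured pups from every arm, at baseline and 30 minutes, 2 hours and 24 hours after injection.
3. Where it drops, start oral glucose at 2 mg/g, then retest and top up as needed.
4. Find each drug's dose independently. Try single semaglutide injections from about 0.1 to 0.5 µg/g, and keep a dose that protects without low glucose or extra deaths.
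5. Cross vehicle, 0.5 µg/g and a lower dose, say 0.25 µg/g, with the presence or absence of glucose. If supplementation makes 0.5 µg/g outperform supplemented vehicle, hypoglycaemia was probably hiding the benefit.
6. If you doubt delivery, assay brain cAMP at 30 minutes as an indirect marker. Merely switching to subcutaneous dosing will not prevent hypoglycaemia.
7. Take temperatures after reunion with the dam, because drug-induced cooling could inflate your new estimate.

Then power the behavioural study for the regimen you will actually use, blocking by litter and allowing for behavioural variability. Support for this explanation is limited to small groups of one mouse strain, so verify it in your colony. Should glucose hold steady, exposure, timing and sample size become the right things to examine.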